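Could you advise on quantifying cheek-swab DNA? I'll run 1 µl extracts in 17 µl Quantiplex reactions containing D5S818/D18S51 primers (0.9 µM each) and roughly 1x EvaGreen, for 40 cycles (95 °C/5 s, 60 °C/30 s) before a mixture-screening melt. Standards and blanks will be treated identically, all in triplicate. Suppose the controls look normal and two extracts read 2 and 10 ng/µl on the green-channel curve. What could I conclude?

EvaGreen emits in the same green channel as Quantiplex's human-target reporter, so your curve combines the kit's signal with dye fluorescence from double-stranded products, including the two STRs. The extra primers and altered cycling could also shift efficiency and Cq.

To bias the concentrations, though, those changes would have to affect extracts differently from standards. Both contain human DNA and receive the same chemistry and cycling, so a shared shift is absorbed into the calibration. The STR signal also tracks human DNA input, and at nanogram inputs it is well clear of stochastic effects. Primer-dimer signal large enough to matter should have appeared in the blanks, while poor amplification would have spoiled the standard curve.

With agreeing triplicates and both values within the standards' range, you can conclude that the extracts contain about 2 and 10 ng/µl of amplifiable human DNA. That is a fivefold difference, or roughly 2.3 cycles. Use those values for dilution: 1 ng corresponds to 0.5 and 0.1 µl respectively, so predilute for accurate pipetting.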